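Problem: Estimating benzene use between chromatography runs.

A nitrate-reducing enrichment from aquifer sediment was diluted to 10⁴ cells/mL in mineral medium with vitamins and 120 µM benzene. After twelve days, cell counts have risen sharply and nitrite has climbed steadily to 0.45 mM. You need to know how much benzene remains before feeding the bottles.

Probably nearly all of it remains, so postpone feeding and record only nitrate-reducing activity. Dividing nitrite by 10–15 suggests that 30–45 µM is gone, but after heavy dilution, other community members can make this much nitrite before the degraders start. They apparently use additives such as vitamins, although that is inferred from timing.

To find out what remains, take these steps.

1. Measure benzene by gas chromatography in many replicates, including uninoculated, benzene-free and vitamin-free controls. Similar nitrite without benzene points to other donors.
2. Measure nitrate and nitrite in those bottles, and plot nitrite formed against nitrate consumed.
3. Find where the slope drops below one, and confirm that benzene starts falling there. Degradation tends to coincide with slower nitrite accumulation, but no particular concentration marks its onset.
4. Sort bottles by benzene remaining, because identical bottles can be weeks apart.

Subtracting background nitrite will not rescue the conversion. Once degradation begins, so little nitrite may accumulate per benzene that you would underestimate consumption severalfold.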